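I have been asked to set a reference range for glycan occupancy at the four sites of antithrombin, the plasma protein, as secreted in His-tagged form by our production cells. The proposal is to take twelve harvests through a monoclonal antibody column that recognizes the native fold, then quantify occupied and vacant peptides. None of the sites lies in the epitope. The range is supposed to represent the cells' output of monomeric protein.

I can't take comfort from distance. Compared with tag capture and size exclusion, PGT145 purification of BG505 Env gives upwards of 20% more occupancy at a few sites, including ones nowhere near its epitope. Antithrombin may or may not behave similarly, so I need my own comparison.

I'll send half a harvest through our antibody and half through Ni-NTA and sizing, keeping the monomer, then compare all four sites individually. Agreement within error lets me keep our column. If a gap survives a second harvest, I couldn't say which value is truer, so I'll issue two ranges, each named for its purification.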